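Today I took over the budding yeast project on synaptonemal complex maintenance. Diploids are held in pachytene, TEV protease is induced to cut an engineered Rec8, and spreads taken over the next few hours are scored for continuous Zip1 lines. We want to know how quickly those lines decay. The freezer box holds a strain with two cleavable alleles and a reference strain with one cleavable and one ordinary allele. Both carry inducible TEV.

Each decay curve will come from chromosomes that loaded whatever Rec8 was available before the protease appeared. In the reference strain, that includes cleavable molecules, so induction will damage its axes too. Even a perfectly normal deletion heterozygote would not reassure me, because it never loses installed subunits. Perhaps each attachment needs several intact cohesins, though that is unproven.

I therefore need a strain with two cleavable alleles and no TEV, given the same arrest and inducer. That will be my baseline at every time point. The freezer reference becomes a partial-loss condition. If it behaves like fly cohesin, subtracting its curve could remove about half of the real effect.

I will confirm full synapsis at time zero, induce TEV in cells with ordinary Rec8 to test toxicity, and examine an uninduced deletion heterozygote for dosage effects.

Reports from different groups disagree, and yeast may be protected by its uncut Rec8. Running the cleavable/+ strain with and without protease will tell me.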